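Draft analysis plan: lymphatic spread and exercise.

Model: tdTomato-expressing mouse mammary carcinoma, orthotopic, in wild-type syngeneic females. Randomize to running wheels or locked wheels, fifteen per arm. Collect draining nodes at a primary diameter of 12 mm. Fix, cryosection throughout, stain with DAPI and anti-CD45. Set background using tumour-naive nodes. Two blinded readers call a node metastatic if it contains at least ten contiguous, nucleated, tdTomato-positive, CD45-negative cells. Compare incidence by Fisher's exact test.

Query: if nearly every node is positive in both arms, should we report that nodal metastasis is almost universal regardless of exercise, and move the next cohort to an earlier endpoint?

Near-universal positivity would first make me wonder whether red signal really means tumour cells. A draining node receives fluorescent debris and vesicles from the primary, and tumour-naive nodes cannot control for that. Your CD45 stain excludes macrophages, but does anything CD45-negative store incoming protein? Follicular dendritic cells do. They are stromal cells that hold antibody-bound antigen for long periods, and wild-type mice can make antibodies against tdTomato. They also form contiguous, nucleated networks, so ten of them could satisfy your rule in a node with no metastasis. Two blinded readers would agree on the same wrong call.

Both arms have equally large tumours supplying reporter, so nearly every node could look positive even if exercise reduced spread. An earlier endpoint might then just measure less deposited protein.

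I would hold both the claim and the change of endpoint. Stain the sections for CD21/35 to mark these networks and IgD to outline follicles, and exclude reticular red signal that follows them. Then have the readers rescore, counting only intact cells with tdTomato-filled cytoplasm that lack CD21/35 and CD45. If incidence falls, compare the arms on the corrected calls. If it stays nearly universal, an earlier endpoint is justified.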